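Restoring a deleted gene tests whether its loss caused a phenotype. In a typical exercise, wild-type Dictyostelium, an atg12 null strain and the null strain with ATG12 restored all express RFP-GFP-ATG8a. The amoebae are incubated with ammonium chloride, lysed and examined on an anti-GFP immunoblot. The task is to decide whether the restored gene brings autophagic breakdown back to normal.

The band to measure is RFP-GFP, at about 54 kDa. Under these conditions, cleavage can leave the two fluorophores linked and release no detectable free GFP. Anyone who skips this band as an intermediate and reads 27 kDa risks finding all three strains equally inactive.

Verify the band with anti-RFP and check that it is fainter in the null strain. Then calculate I54 / (I54 + I70), using the background-subtracted anti-GFP intensities of the product and the uncut reporter. Rescue appears as a return of this fraction toward the wild-type value.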